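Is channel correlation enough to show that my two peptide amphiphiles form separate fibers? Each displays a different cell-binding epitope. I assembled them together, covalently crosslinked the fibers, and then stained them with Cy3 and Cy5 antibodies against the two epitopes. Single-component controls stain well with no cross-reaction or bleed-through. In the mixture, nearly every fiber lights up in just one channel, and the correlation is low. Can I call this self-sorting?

Two-color images like these arise when each stain marks where its monomer ended up, so separate fibers give low correlation. That reading becomes risky when monomers carry dyes during assembly, because the dyes can change who mixes with whom. Such experiments call for reversed labels and dye-free checks. Your fibers, however, were assembled and crosslinked before any dye arrived, so the dyes could not have steered their composition. With your clean staining controls, go ahead and report self-sorting, showing representative images and the per-fiber correlations.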